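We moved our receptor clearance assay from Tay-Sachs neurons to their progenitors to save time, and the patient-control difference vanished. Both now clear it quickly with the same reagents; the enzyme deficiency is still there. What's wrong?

Probably nothing is wrong with the assay. My best bet is that the progenitors haven't stored enough GM2 to slow clearance. They make much less complex ganglioside than neurons and dilute it with every division, so they can lack HexA and still have functional lysosomes.

1. Check storage first. Stain patient and control progenitors for GM2 and LAMP1, alongside neurons of the age that worked. Permeabilise gently, avoiding methanol and Triton, which extract gangliosides. Little storage in the progenitors would support this explanation.
2. If storage is substantial, check your timing, since fast clearance could hide a difference before your first sample. Add points at 5, 10, 20 and 30 minutes.
3. If those curves also overlap, the defect probably depends on neuronal trafficking, and progenitors won't model it.

I would return to neurons and save time by finding the earliest age that works, testing storage and clearance at perhaps two, three and four weeks of differentiation. Banking a large progenitor batch and staggering differentiations cuts the wait further. NGN2 induction is another option if you need many runs, though storage still takes time to develop. Loading progenitors with GM2 might serve for a screen, but confirm that enzyme rescues any defect and validate hits in neurons.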